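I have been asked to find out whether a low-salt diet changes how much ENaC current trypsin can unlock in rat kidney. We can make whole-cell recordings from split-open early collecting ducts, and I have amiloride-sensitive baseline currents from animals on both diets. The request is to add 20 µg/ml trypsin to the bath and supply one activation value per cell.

My main decision is when to read. In mouse tubules, the response peaks at about 3–5 minutes and then falls, so waiting for a plateau loses signal. This segment also gains current spontaneously, which a before-and-after ratio would credit to trypsin. I need one early reading time and matching controls.

Those timings come from one laboratory's mice and were not tested against plateau readings. I'll locate the peak in rat pilots and make any shift for all groups before collecting data.

Provisionally, I'll remove and restore 4 µM amiloride every two minutes, checking that washout is complete. Each cycle gives ΔI, the unblocked minus the blocked current. After two baseline cycles, trypsin enters both solutions at zero, and I'll cycle past five minutes. Trypsin-free solutions get 2 µg/ml soybean trypsin inhibitor against contamination.

For each cell, R = ΔI(+3 min)/ΔI(−1 min). From each treated R, I'll subtract the mean R of separate mock-exchanged cells from the same segment and diet. I'll show absolute currents and overlaid time courses too.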